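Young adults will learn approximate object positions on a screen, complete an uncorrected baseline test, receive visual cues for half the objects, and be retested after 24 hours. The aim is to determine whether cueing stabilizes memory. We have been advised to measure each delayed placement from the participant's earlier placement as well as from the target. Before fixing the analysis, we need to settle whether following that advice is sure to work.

As a way to measure the stability of participants' answers, yes. About three delayed placements in every four fall nearer the person's baseline answer than the target. An analysis confined to target distance can overlook how closely those answers are retained, even after baseline error is deducted, because a sideways move barely changes that distance. The distance between the two placements records movement in every direction.

It does not guarantee a cueing effect. Brief waking cues can reduce this distance while error shows no detectable benefit, but a general advantage in sensitivity has not been demonstrated.

We will exclude wild baseline guesses under a prespecified rule and equate cued and uncued objects on baseline error. For each object, drift will be the Euclidean distance from baseline placement to delayed placement, and error will be the Euclidean distance from target to delayed placement. Participant means will be compared between conditions with paired tests.

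Drift will be the primary outcome and will decide the claim about stability. Error will always be reported with it and will decide any claim about accuracy.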